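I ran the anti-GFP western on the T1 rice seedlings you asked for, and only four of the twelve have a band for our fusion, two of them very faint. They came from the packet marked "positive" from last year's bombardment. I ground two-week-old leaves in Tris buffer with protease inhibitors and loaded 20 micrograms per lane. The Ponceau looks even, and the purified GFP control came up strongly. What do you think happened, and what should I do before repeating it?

My best bet is that some seedlings didn't inherit the transgene and others carry it but have silenced it, which is common with multicopy bombardment inserts. "Positive" probably describes the T0 parent, so its seed would still segregate. However, one expressing locus should give about nine positives in twelve, and four is too few to blame comfortably on chance. A chimeric parent or a packet pooled from several plants could also leave you short of carriers. Your Ponceau and GFP control suggest that loading, transfer and detection worked.

Before another blot, keep and number all twelve plants and PCR them for the fusion, including an endogenous rice gene, wild-type DNA and a water control. Look at their roots under the fluorescence scope too, if the promoter is active there. Please also check last year's records for whether the packet is one event, and whether "positive" meant resistance, PCR or expression. If it meant fluorescent grains, the seedlings still need their own screen, since bright endosperm can accompany a dark seedling in bombarded wheat, and possibly in rice too.

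If only the four with bands are carriers, the problem is inheritance, and we just need to genotype more seedlings. The strong and faint bands might then be homozygotes and hemizygotes. If about nine are carriers and those without bands are also dark, silencing is likely, and little or no transcript by RT-PCR would support that.

If carriers fluoresce or have plenty of transcript but no band, suspect extraction, since Tris without detergent can leave a membrane or nuclear fusion in the pellet. For the repeat, I'd grind frozen young leaf and extract straight into sample buffer with 2% SDS and fresh DTT, then heat at 70 °C for ten minutes. Include wild type and one of the strong positives, take a longer exposure, and look near 27 kDa for cleaved GFP.

Either way, grow on the two strong plants and look for T2 families that express uniformly. If those fade too, we should screen other events, preferably with low copy number.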